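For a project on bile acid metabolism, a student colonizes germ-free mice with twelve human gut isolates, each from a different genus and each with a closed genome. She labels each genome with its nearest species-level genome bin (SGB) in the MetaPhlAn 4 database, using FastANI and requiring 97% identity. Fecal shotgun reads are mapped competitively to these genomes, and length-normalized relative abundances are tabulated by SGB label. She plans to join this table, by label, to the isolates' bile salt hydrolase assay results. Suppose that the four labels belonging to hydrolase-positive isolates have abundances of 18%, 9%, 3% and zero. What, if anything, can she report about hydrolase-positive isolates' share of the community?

It helps to follow one read from the feces to the final table. The read is assigned to one of twelve genomes, that genome carries an SGB label, and the label connects it to an assay result. The question is whether the organism being counted stays the same as the organism that was assayed.

In a natural community it might not. A species bin can contain strains with and without bile salt hydrolase, so one isolate cannot speak for everything sharing its label. Here, though, the mice began germ-free, and the reads are mapped to the genomes of the very isolates she tested. The label is just a name tag. Could two isolates receive the same tag and be pooled? Members of different genera will not both match one species bin at 97% identity, so the join is one to one.

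Now consider the counting. Conserved genes may attract a few ambiguous reads, but competitive mapping against complete genomes from different genera leaves little room for confusion. Larger genomes yield more reads, which her length normalization corrects. The four percentages therefore share a denominator and count separate organisms, so she can add 18, 9, 3 and zero to get 30.

The zero does not suggest a gap in the database, because that isolate's own genome is in the mapping reference. It means the isolate was not detected, and any trace below detection would barely move the sum. Nor does she need to know how much enzyme is made in the gut, since her claim concerns the abundance of isolates that tested positive.

She can report with confidence that isolates positive in her hydrolase assay make up 30% of the fecal community, measured as length-normalized relative abundance. Three contribute 18%, 9% and 3%, and the fourth was not detected.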